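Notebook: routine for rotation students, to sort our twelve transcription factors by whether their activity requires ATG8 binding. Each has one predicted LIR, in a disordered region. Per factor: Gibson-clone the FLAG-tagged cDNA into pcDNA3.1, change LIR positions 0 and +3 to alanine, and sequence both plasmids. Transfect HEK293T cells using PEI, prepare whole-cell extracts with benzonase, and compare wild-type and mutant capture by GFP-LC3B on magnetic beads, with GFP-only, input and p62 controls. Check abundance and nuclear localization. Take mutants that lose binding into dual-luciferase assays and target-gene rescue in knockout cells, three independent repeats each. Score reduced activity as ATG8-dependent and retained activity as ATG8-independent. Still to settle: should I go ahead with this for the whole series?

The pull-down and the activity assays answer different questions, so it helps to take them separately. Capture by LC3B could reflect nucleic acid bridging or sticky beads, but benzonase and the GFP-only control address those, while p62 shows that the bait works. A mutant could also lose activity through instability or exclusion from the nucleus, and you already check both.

The activity assays, however, report what the factor can do with every partner available in the cell. What could a mutant that fails your pull-down still bind there? LC3B is one of six ATG8 paralogs, which overlap in function but differ in how they grip a LIR and its neighbouring residues. Your mutation changes two side chains and leaves the rest of that surface in place. This often removes binding across the family, but one bait cannot show that it has done so for a particular factor.

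Consider a factor that needs ATG8 and whose mutant loses LC3B but keeps GABARAPL1. It would pass your binding criterion, remain abundant and nuclear, and could work normally in both activity assays. A student would call it ATG8-independent while it was still using an ATG8 protein.

I would not launch the series as written. Build a deletion of the core and its C-terminal flank, about ten residues, beside each double-alanine mutant, which these disordered regions should tolerate. Compare both with wild type against all six paralogs before the activity assays. Call a factor independent only if activity survives a strong loss of all its ATG8 interactions, and leave it unclassified if binding persists. Activity that falls with binding supports dependence, though the altered residues could have another job.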